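Bacteria that cannot make biofilm matrix, one would assume, should leave nothing for biofilm imaging software to find. In cultures being burst by viruses, however, such mutants can still clump, possibly because spilled polymers crowd them together. The software scores every dark mass, and so reports more biofilm than a matrix reporter supports.

The general difficulty is that a rule based on looks accepts anything that looks right, whatever it is made of.

**Worked case**

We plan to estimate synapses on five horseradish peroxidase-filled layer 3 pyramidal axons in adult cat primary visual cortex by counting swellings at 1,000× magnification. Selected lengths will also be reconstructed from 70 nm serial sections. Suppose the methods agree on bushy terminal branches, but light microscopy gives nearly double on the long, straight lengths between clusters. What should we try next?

One method scores a profile and the other sees inside it, so objects of mistaken identity would raise only the first count. The swelling corresponds to the dark mass, and synaptic machinery to the matrix. The counterpart of the matrix-free clump is a swelling with mitochondria but no vesicles. Recounting more carefully would retain these and still exaggerate connections between clusters. Bacterial clumps can often be excluded by area, but no comparable cutoff is established for these swellings.

The next step is to replace the single conversion with two. In these cells, nearly every cluster swelling makes a synapse, while only about half of linking swellings do. Estimate synapses as the cluster count plus 0.55 times the linking count, with 0.4 and 0.7 as working bounds. Then check that factor in the serial sections: follow each counted swelling from end to end, and divide the number with vesicles and a postsynaptic density by the number examined.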